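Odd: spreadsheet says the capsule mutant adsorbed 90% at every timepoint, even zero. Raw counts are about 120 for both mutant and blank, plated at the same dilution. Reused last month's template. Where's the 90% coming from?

Almost certainly from a leftover tenfold factor in the template. Your counts give 1 − 120/120, or 0% adsorbed, whereas 1 − 120/1200 gives exactly 90%. Getting the same value at time zero also points to the arithmetic.

Check the dilution factors first, since last month's blank may have been plated one step further than the samples. Next, see whether the formula divides by an old input titre instead of today's blank. Then check the plated volumes, as 10 µL against 100 µL would do the same thing.

The quickest way to find it is to compare the calculated PFU/mL for mutant and blank. If they differ tenfold, it's a dilution or volume cell. If they match, the percentage formula is using the wrong reference. For this run, you can simply use 100 × (1 − mutant count/blank count).

Your mutant shows no detectable adsorption, as expected if the phage needs capsule. Recalculate any other strains on that sheet too, since the error could be inflating their values.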